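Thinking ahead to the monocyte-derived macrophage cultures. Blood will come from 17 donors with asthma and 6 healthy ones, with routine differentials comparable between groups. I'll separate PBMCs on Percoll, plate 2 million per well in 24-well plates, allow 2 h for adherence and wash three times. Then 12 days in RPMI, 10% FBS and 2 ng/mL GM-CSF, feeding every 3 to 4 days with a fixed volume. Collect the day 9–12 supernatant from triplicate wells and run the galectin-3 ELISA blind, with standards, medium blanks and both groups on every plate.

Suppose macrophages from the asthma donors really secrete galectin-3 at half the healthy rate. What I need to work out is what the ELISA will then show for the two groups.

The ELISA measures the concentration of galectin-3 that has accumulated in the medium. That depends on secretion per cell, the number of macrophages in the well, the collection time and the volume. Time and volume are the same for both groups, and the medium blanks account for any signal from the FBS.

Cell number is the term I don't fix directly, because I plate PBMCs and keep whatever adheres. At roughly 10 to 20% monocytes, each well starts with around 200,000 to 400,000 potential macrophages, and attachment and survival will vary by donor. Could that conceal the difference? The asthma wells would need to end up with about twice as many macrophages to cancel a halved secretion rate. With comparable differentials and identical adherence, washing and GM-CSF treatment, there is no reason to expect a systematic gap of that size. Variation in yield should mainly add scatter within each group.

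The asthma supernatants should therefore contain about half as much galectin-3 as the healthy ones after blank subtraction, reading within the standard curve. If healthy cultures averaged 10 ng/mL, for illustration, asthma cultures would average about 5 ng/mL. Individual donors may overlap, and with six healthy donors the observed ratio won't be exactly 0.5. I'll average the triplicates to give one value per donor, compare the 17 with the 6, and report the ratio with its confidence interval.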